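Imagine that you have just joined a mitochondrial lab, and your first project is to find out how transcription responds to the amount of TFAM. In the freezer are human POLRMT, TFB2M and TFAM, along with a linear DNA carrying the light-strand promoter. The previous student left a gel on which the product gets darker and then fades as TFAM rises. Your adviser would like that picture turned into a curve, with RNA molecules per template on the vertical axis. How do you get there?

Start your transcripts with the RNA trinucleotide that matches +1 to +3, carrying a label on its 5′ phosphate. Every primed molecule then has one label, and you needn't lower any NTP.

Some of you will object that those three bases are identical, so surely the primer will slide. In fact, the polymerase extends it efficiently and in the right register. The sliding happens when you fall back on the familiar dinucleotide. That one can also grab the +4 nucleotide too early, probably by misaligning, and leave you with a dead-end trimer. And suppose you get clever and order +2 to +4, so that a different base anchors the end. You have just bought that very dead end, and it primes poorly. Your promoter should then look feebler than it is.

I can't tell you by how much, because the evidence is qualitative. Nor can I vouch for longer primers, and with another polymerase or an untested promoter you must check afresh.

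Here is how you check. Give the primer only the repeated nucleotide, and look for a ladder, which means slippage. In a second tube, give it only the +4 nucleotide, and expect it to grow by one base. In a third, supply all four unlabeled NTPs and confirm the full length on a denaturing gel. You need that third tube because adding one base may lead nowhere.

Now mix about 100 nanomolar template with one micromolar each of POLRMT and TFB2M. Fifty or so base pairs upstream are enough. Add primer until more stops helping, and keep it in excess over product. Vary TFAM on both sides of 300 nanomolar, since too much inhibits. Quench during the linear phase, generally five to fifteen minutes in.

Don't run the leftover primer off the gel. Divide run-off counts by all the counts in the lane, multiply by total primer concentration, and divide by template concentration. You are counting only primed RNA, and near the peak you can expect roughly five to ten transcripts per template.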